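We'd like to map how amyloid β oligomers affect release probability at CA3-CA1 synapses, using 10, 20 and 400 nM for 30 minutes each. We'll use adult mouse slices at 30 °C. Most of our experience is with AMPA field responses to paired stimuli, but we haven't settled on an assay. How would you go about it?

I'd start by asking whether the assay's sensing element sits in the same bath as the thing being tested. If it does, a dose curve can be the sum of two curves, one for the process and one for the sensor, with flat stretches where they oppose each other.

Paired stimuli use AMPA receptors for sensing. Low oligomer doses can increase release, which should lower the paired-pulse ratio, whereas 400 nM can reduce release and raise it. If oligomers also desensitize receptors before stimulation, the low-dose fall could vanish, and you'd conclude that amyloid only ever suppresses release. That explanation lacks replication, and labs get conflicting answers on whether desensitization lowers the ratio at all, so find out in your own tissue.

Because a flat ratio can't exclude a release change, build the curve with FM1-43 unloading or pHluorin imaging, neither of which depends on postsynaptic receptors.

Then back it up electrically. Put oligomer and vehicle slices in 100 µM cyclothiazide to prevent desensitization, wait at least 10 minutes, and check for population spikes. Record several intervals, including 25 and 50 ms, before and after treatment. A bigger first response with a lower ratio supports more release, and the reverse supports less. Cyclothiazide can affect release and inhibition too, so interleave time-matched slices that never receive it.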